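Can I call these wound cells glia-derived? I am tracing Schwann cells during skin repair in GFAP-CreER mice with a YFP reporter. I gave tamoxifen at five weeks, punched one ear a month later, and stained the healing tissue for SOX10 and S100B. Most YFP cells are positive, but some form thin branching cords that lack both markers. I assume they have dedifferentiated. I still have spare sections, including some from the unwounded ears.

Stain both ears for CD31, locate vessels with the YFP channel hidden, and then check their lining for YFP. A GFAP-CreER driver can recombine in a few skin endothelial cells, whose descendants could form cords as vessels sprout. Your markers cannot distinguish those from glia that have lost their identity.

Use confocal stacks with nuclear ERG to separate the lining from cells pressed against it, and include mice given no tamoxifen. Report labeled endothelial cells over all endothelial cells scored, sampling several animals because labeling can cluster. Zero among N gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells. If unwounded endothelium is labeled, YFP alone cannot establish glial origin.

Don't rely on a driver's clean record in tumor crosses, either. Pten/Trp53 deletion can produce no skin vascular lesions, while the same sparse recombination gives almost fully penetrant angiosarcoma once Ptpn12 is also lost. This is established for just one line, so let your own counts decide.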